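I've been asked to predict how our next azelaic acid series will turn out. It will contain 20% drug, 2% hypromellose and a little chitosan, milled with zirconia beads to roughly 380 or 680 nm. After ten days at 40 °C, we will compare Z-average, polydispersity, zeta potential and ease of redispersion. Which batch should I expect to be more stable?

Everything on that list describes the suspension collectively. When many contributors merge into one reading, something distinctive in a few can vanish. I remember this from visual neurons: a flickering bar excites many overlapping inputs, and their summed response conceals the differing shapes of their receptive fields.

My contributors are crystals, and the distinctive few would be needles. Light scattering reports the prevailing nanoparticles, while sparse needles probably sink or go unsampled. Zeta potential and redispersion concern clumping and caking. Both batches could therefore pass, and I'd be tempted to recommend the smaller after it had begun to recrystallise.

With this drug, finer milling tends to raise the risk of needles, particularly in the warm, probably because the smallest crystals dissolve and supply growing ones. So I expect more trouble at 380 nm, though the evidence is too limited to judge a batch by diameter.

I'll make no stability claim before microscopy. I'll photograph a fixed number of fields at 200× and 500×, using undiluted, redispersed samples on slides kept wet, both fresh and on day ten. Needles longer than 2 µm will fail a batch.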